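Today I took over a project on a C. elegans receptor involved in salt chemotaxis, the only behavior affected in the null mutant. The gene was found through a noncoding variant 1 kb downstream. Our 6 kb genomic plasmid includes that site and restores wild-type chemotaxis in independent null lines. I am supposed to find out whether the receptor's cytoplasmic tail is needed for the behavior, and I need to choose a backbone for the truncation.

A causal variant outside the gene makes me ask whether a short construct carries enough regulatory DNA. Mapping misses elements shared between strains, so when such a variant is the only guide, or a compact transgene corrects only some defects, it is sensible to begin with overlapping fosmids extending far on both sides.

Here, though, the 6 kb plasmid already restores the exact behavior I will measure, in the null background I will use. It supplies enough for this assay, so I will use it. A larger span would only add other genes and complicate the cloning.

I will make the truncation in that plasmid and inject the intact and truncated versions at the same concentration with the same fluorescent marker. I will also make marker-only lines, because markers can shift behavior. At least three independent lines per mixture will get at least three chemotaxis assays each. If the truncation fails to rescue, I will check its expression and localization with matched tagged constructs before concluding that the tail has a signaling role.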